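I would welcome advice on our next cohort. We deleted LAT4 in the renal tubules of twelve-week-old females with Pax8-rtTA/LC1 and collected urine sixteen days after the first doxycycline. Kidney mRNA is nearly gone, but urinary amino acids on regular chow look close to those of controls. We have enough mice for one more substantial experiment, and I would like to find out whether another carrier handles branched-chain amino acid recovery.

Most people would start by screening other carriers for compensatory upregulation. That is premature, because LAT4 itself is probably still doing the job. It survives its message by weeks in tubular cells, and around day sixteen you should expect well over half to remain in the cortex. Inducing at weaning is unlikely to solve this. Give the protein time to disappear, then load the system.

Set aside a few mice of each genotype for sampling near weeks two, four and five. Prepare cortical and medullary membranes separately for immunoblotting, as the medulla clears earlier and makes pooled tissue look better depleted than the main site of reabsorption really is. Stain sections for LAT4 alongside the proximal marker B0AT1. Divide normalized knockout signal by normalized control signal and subtract the result from one. The cortical target is about 0.9.

For the remaining animals, controls included, supply 2 mg/mL doxycycline in 2% sucrose from day 0 to day 10 and from day 28 to day 30. No later than day 28, put half of each genotype on 40% casein and half on an isocaloric 18% casein diet. Spare capacity can keep losses slight on normal food, whereas a protein load may expose increases of tenfold or more. Keep induction age equal across diets so that age cannot explain the difference.

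Use days 32–34 for metabolic cage training, feeding for 16 hours from lights-off. Sample urine on days 35–36 and finish with plasma and kidneys. Assay every amino acid, because exchangers that cooperate with LAT4 can lose their substrates as well, even while plasma looks normal. Confirm cortical protein loss again in these animals.

Hold a later slot in case depletion lags. The evidence for this timing is thin, and the shortest adequate wait is unknown. Pursue compensation if urine stays normal under load with the cortical protein gone.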